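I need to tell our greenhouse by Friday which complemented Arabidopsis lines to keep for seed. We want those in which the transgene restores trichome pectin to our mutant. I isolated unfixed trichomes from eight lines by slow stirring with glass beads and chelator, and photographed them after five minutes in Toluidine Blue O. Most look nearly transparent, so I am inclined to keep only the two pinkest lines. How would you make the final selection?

Keep all eight until you have restained them for about an hour, together with identically stirred wild type and the original mutant. Unlike vortexed trichomes, which colour in five minutes, slowly stirred ones usually look clear that soon even when they contain pectin, probably because undamaged cells admit dye slowly. Your pinkest lines might merely be the most battered. The timing is approximate, so confirm at two hours that staining has levelled off. Then count pink-purple cells out of all cells, and save the lines that resemble wild type rather than the mutant.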